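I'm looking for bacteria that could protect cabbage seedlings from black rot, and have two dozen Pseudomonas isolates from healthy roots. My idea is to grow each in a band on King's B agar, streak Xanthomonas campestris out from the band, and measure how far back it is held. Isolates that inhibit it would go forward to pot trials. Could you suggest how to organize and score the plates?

Plan to score all of each Xanthomonas streak, because growth next to the band does not establish that an isolate is inactive. With some cave Streptomyces on ISP7 agar, a Klebsiella pneumoniae reference strain grows near the producer and is partly or fully inhibited farther off. Whether your organisms do this on King's B is unsettled, so use a reading that works either way.

1. Grow a non-inhibitory isolate on King's B under the same conditions as the candidates.
2. Swab every plate from one standardized Xanthomonas suspension, leaving 2 cm between streaks, and incubate at its usual growth temperature.
3. Lay each plate beside the control and compare them from band to rim. Note both boundaries of any affected region and whether it is bare or merely sparse.
4. Repeat ambiguous cases with replicate strokes toward and away from the band. Accept a patch that stays at the same distance while controls grow evenly. Otherwise, correct the swabbing or plates and retest.

Shortlist for the pots every isolate that inhibits Xanthomonas, including any that does so only at a distance.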